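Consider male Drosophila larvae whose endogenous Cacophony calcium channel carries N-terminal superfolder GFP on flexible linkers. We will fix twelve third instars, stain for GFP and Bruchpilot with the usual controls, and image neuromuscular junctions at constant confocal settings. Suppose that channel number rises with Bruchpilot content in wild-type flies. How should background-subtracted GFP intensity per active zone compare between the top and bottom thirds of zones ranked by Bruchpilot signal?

Because cacophony is X-linked, these males make all their Cacophony from the tagged allele. Each channel carries one GFP, with no untagged copy competing for places at the active zone, so staining should increase with channel number.

Tagging every copy could disturb gating or trafficking. A gating change would affect calcium entry and release, but the measurement here is the amount of channel protein in fixed tissue. Even a uniform reduction in delivery, or a general compensatory increase, would preserve the ordering of zones. To change the answer, the tag would have to uncouple channel accumulation from Bruchpilot content almost entirely. That is unlikely for a flexibly linked N-terminal tag, which leaves the pore and C-terminal scaffold-binding region intact. The channel is also essential, so survival to third instar with only the tagged version implies substantial function.

Imaging could also contribute to the relationship. Active zones are close to the confocal resolution limit, and differences in focus or antibody access can make a zone dimmer in both colours. These effects can alter the apparent size of the difference, but they should be modest at superficial junctions imaged as unsaturated stacks, and they give no reason to expect a reversal. Ranking zones within each junction keeps differences in staining between preparations out of the comparison.

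Background-subtracted GFP intensity should therefore be clearly higher in the top third of zones ranked by Bruchpilot than in the bottom third, reflecting their greater channel number. The fold difference depends on how steep and tight the underlying relationship is and cannot be calculated from the information given.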